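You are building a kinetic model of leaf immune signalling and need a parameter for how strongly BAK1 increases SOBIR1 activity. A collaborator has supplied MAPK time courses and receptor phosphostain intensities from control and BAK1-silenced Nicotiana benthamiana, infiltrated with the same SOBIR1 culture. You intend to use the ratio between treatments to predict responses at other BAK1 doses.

Obtain receptor abundance for both treatments before fitting anything. Request immunoprecipitations from equal total protein, harvested before collapse at around 40 hours with P19. Expect silencing to lower SOBIR1, even though disabling SOBIR1's kinase raises it. Your ratio would then count missing receptor as lost activity and overstate BAK1's effect on each molecule.

If abundance differs, ask for unsilenced leaves co-expressing SOBIR1 with a neutral control, wild-type BAK1, or untagged dominant-negative D416N or C408Y. Inocula should start at OD600 0.5, with P19 at 1, and be adjusted to equalise receptor levels. Have the purified receptor stained with Pro-Q Diamond and afterwards Sypro Ruby. Use Pro-Q divided by Sypro, taking the control as 100% and kinase-dead SOBIR1 as background.

Retain a BAK1-dependent activation term if the variants reduce this ratio and cell death against wild-type BAK1. Enter receptor abundance separately. Competition may be incomplete and the effect indirect, so the ratio is not a transphosphorylation rate. Check Cf-4 with Avr4 before extending the model to ligand responses.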